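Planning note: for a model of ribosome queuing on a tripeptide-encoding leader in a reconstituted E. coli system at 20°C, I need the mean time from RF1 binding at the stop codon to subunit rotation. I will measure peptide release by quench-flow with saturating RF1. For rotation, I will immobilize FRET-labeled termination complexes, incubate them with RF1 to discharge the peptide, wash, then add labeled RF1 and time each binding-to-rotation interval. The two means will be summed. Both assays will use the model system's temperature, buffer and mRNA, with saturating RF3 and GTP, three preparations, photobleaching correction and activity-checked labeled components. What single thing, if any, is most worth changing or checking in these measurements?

We want the mean time from RF1 binding a ribosome that still carries its peptide to that ribosome rotating. Means add for consecutive steps whatever their distributions, so we need to ask whether our two intervals join end to end.

Temperature, buffer and mRNA are matched, bleaching is corrected, and the activity checks make serious dye interference unlikely. Saturating RF1 removes most of the association delay from the quench-flow time. Unlabeled RF1 could survive the wash, but RF3 and GTP should clear it, and our clock starts only when labeled RF1 arrives.

The RF1 preincubation is harder to dismiss. In discharging the peptide, it leaves a deacylated P-site tRNA, which can enter the hybrid state and lets the subunits rotate. The ribosomes we then watch have already terminated and may have rotated repeatedly. Labeled RF1 must bind them afresh and stabilize the nonrotated state before RF3 drives another rotation. We would be timing a rebinding cycle, which need not start from the state that exists just after hydrolysis.

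Could the sum still be close? It counts RF1 docking and accommodation twice, which matters little if they are fast. But quench-flow reports ester cleavage, so any subsequent wait for peptide departure or a first-round rearrangement appears in neither assay. RF3 may also engage before cleavage, making the steps overlap. We have no reason to expect these errors to cancel, and three preparations would reproduce the same bias.

The main risk is therefore that rotation after rebinding misrepresents first-round termination. We should drop the predischarge step, deliver labeled RF1 with RF3 and GTP to complexes still carrying the tripeptide, and time from first binding to rotation. That interval already includes hydrolysis, so we use it directly, without adding the quench-flow mean.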